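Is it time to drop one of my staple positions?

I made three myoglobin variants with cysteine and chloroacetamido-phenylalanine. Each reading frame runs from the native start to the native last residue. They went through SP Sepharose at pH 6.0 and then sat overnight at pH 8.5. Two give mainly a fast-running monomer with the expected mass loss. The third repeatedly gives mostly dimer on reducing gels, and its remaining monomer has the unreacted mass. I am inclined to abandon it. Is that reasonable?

Yes, set that position aside. Dimer can be misleading when a protein bearing this electrophile has been His-tagged and purified on nickel, because that route can yield linked chains even from a well-placed staple. In that case you would retest without the tag before deciding.

Your reading frames encode no tag, however, and you used ion exchange. You have also given the staple a night at mildly alkaline pH to close. The other two variants show that your chemistry and handling work, so the ordinary interpretation stands: this pair reacts poorly within one chain, probably because of its distance or orientation.

Changing to acrylamide or vinylsulfonamide is unlikely to help, since chloroacetamide is already the preferred choice for incomplete stapling. Gel filtration would remove the dimer but leave you with unstapled monomer.

If you need a staple in that region, choose another pair from the structure. Otherwise, take the two successful variants forward and measure melting temperature, heme retention and activity, because closure alone does not guarantee a better protein.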